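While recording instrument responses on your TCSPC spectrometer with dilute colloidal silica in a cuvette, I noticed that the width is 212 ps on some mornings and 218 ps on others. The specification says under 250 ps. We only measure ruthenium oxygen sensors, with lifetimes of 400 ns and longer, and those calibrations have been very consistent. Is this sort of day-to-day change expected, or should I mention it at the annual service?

Yes, that's expected. A 6 ps change is about 3%, which small differences in warm-up, room temperature or cuvette position can easily produce. Both readings are comfortably within specification, and your shortest lifetime is nearly 2,000 times the response width, so your oxygen measurements won't be affected.

There's no need to raise it at the service unless the width starts climbing steadily toward 250 ps. Carry on as you are.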